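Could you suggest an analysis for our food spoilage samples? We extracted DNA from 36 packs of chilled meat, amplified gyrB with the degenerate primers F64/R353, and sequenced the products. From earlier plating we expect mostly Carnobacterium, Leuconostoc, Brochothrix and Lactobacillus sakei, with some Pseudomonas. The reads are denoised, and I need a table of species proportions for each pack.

Plan to count parE as well as gyrB. Your primers also amplify this paralogue, which supplies roughly 60–95% of the reads from Carnobacterium, Leuconostoc and Brochothrix. Keeping only gyrB would undercount them severalfold and favour L. sakei and Pseudomonas.

Assign reads against references for both genes, labelled by species. For each species, add its gyrB and parE reads, then divide by all gyrB and parE reads in that pack. Do not halve anything, since pooling does not appear to inflate these species. Treat the proportions as semiquantitative, and check them against a mock community.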